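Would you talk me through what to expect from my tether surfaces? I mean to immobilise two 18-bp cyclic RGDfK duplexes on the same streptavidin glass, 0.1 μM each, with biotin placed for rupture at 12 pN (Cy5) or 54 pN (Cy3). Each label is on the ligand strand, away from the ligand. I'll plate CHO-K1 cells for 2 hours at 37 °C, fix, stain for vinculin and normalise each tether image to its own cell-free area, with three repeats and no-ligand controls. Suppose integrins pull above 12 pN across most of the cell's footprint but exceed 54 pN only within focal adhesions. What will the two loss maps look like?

Let's begin with what makes a pixel go dark. When a duplex ruptures, the ligand strand leaves with its dye, so each map records accumulated rupture over two hours. Without sufficient force, both labels should stay put and the footprint should look much like the surrounding glass.

Could the dyes themselves draw different patterns? Cy5 is more prone to bleaching and oxidation, and Cy3 brightness responds to nearby protein. Normalising each channel to its own cell-free area removes overall brightness differences and uniform fading. To fake our result, we would need Cy5 to be strongly quenched only beneath cells and Cy3 only beneath adhesions. That is unlikely with the labels away from the ligand, and protein contact usually brightens Cy3. If neighbouring dyes exchange energy, losing Cy5 could also brighten Cy3 somewhat, but this would alter contrast without creating dark streaks aligned with vinculin. A dye swap would help mainly if we wanted to compare loss amplitudes precisely.

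We should also consider nuclease cleavage, which removes dye without force. However, both tethers are 18-bp duplexes, so it should affect them similarly, and would not readily give broad loss in one and focal loss in the other. Substantial cleavage would show up as loss of ligand-free duplexes beneath cells attached through another tether.

So we expect the Cy5 map to show broad, fairly diffuse loss over most of the footprint, including the adhesions, since forces above 54 pN also break 12 pN tethers. The strong tethers sustain spreading as the weak ones fail. The Cy3 map should stay near its cell-free level except for discrete streaks or spots, mostly peripheral, lying within the Cy5 loss and overlapping vinculin. Some streaks will extend beyond the vinculin or lack it, because rupture records where adhesions have been, while the stain shows where they were at fixation.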